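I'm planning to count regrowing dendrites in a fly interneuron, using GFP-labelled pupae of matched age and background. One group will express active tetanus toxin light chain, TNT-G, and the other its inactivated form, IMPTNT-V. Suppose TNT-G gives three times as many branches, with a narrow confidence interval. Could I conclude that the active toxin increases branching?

**Best answer:** Your sole baseline is itself a manipulation, and such baselines can absorb part of an effect. In migration assays, for instance, cells bathed in nominally even attractant can still creep outward, so subtracting their movement can conceal weak attraction.

IMPTNT-V likewise can shift branching a little, possibly through leftover activity. That matters when the toxin's effect is small enough to be swallowed. A tripling is far beyond that range, and a control leaning the same way would only make your estimate conservative.

So yes, two groups suffice for this claim. Run them as planned, and report the increase relative to IMPTNT-V with its interval.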